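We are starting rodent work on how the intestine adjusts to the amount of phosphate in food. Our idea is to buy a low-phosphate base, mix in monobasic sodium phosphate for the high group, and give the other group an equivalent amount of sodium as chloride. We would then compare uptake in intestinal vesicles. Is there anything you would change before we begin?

Match the diets' pH by blending dibasic with monobasic phosphate. Monobasic salt alone makes food acidic, and equalizing sodium leaves that uncorrected. Start near 60% dibasic by moles for pH 7.2. Read each finished diet, base included, in a standardized water slurry, adjust until they agree, and balance the cations. Otherwise, you could mistake a formulation effect for phosphate stimulating uptake. Acidity's role is unproven and reports vary, so if uptake increases, test acidic and matched versions together against the base. Credit phosphate only when both raise it.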